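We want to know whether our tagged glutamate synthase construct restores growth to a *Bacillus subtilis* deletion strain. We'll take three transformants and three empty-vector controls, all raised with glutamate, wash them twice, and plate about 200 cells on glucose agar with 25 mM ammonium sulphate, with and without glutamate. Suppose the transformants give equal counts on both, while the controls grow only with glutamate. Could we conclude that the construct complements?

Leftover glutamate is the usual objection, but your controls get the same washes and would benefit equally.

I did pause over reading a blank plate at one standard concentration. An inefficient process can stay invisible at an input that suits an efficient one, which matters if you claim that no alternative exists. Indeed, this strain yields no bypass suppressors at 25 mM ammonium sulphate but yields them readily at 134 mM, probably because the substitute route needs more substrate.

Your agar may well conceal that potential. However, you're asking whether the construct restores growth where the vector doesn't, and an undetected bypass can't alter that comparison. Nor could rare suppressors make nearly every plated cell form a colony. Run it on the agar you've chosen, and if it comes out as described, report that the construct complements.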